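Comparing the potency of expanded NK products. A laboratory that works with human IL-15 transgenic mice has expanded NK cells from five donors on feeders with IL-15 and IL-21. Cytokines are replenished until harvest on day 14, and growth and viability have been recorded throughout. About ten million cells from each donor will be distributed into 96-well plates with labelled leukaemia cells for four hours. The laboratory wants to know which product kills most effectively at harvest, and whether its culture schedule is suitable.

Continuous cytokine support becomes a concern when expanded NK cells are injected into irradiated mice expressing human IL-15. The cells arrive activated and can cause acute weight loss that varies by donor. For that use, they are washed and kept without cytokines for the last two to four days, although findings differ across laboratories and the benefit needs a local pilot.

Here the cells go into plates. No animal receives them, and the property of interest is their activity at harvest. The existing schedule is suitable, and the assay proceeds in the ordinary way.

1. Maintain IL-15 and IL-21 until day 14, keeping the interval between the last feed and collection the same for every donor.
2. Harvest the cells, wash them into assay medium and count the viable ones. Check NK purity so that the stated cell numbers are comparable.
3. Dispense a fixed number of labelled targets per well, such as 10,000, using one batch for all products.
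4. Add NK cells in triplicate at several effector-to-target ratios, such as 10:1, 5:1, 2.5:1 and 1.25:1.
5. Include wells containing only targets to measure spontaneous death, and a killed-target control to verify the viability stain.
6. Incubate for four hours at 37 °C, add the stain, and measure the percentage of labelled targets that are dead by flow cytometry.
7. Calculate percentage specific killing as 100 × (sample death − spontaneous death) / (100 − spontaneous death), with each death value expressed as a percentage.
8. Plot killing against ratio, and compare donors over the range where the curves have not reached a plateau.

Repeat the assay with independent expansions to check that the order of the donors is reproducible, since replicate wells capture only technical variation. Report the feeding schedule with the results, because they describe the products as harvested under those conditions.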